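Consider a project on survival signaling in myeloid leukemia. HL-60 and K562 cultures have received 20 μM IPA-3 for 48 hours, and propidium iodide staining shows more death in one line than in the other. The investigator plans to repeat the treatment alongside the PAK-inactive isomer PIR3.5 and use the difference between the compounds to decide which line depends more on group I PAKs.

That difference is meaningful only if the isomers share their side effects. In HL-60, expect PIR3.5 to kill most cells at a dose of IPA-3 that most survive. The evidence for this is narrow and the cause unknown, so begin by testing each line with vehicle and both compounds at 5, 10 and 20 μM, at the planned density and duration.

A PIR3.5 result near vehicle argues against shared redox toxicity, although it does not prove specificity. Substantial killing should be reported without subtraction. It does not reveal how IPA-3 kills.

Next, compare exposure, since a seemingly resistant line may accumulate less drug. Hold density constant, because sparse cultures can accumulate more per cell. After one hour, read unstained cells by flow cytometry at 405 nm excitation and 450 nm emission. Relative concentration is (treated mean fluorescence − untreated mean fluorescence) / cell diameter³.

Confirm inhibition at two hours by blotting phospho-PAK2 Ser141, phospho-cofilin Ser3 and their total proteins. Assign death to PAK only if an unrelated inhibitor or genetic depletion suppresses activity comparably and also kills.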